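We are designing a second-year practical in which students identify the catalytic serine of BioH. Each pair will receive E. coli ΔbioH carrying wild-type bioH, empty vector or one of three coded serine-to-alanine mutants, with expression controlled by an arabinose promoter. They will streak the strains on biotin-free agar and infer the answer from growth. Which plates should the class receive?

Growth reports whether a cell has enough total activity, which is enzyme amount multiplied by activity per molecule. Raising the amount can therefore conceal a severe defect. BioV without its catalytic serine complements when induced and fails uninduced, and BioH could conceivably do the same. It follows that students need both expression levels before excluding a serine. Give each pair biotin-free glycerol plates with and without 0.02% arabinose, plus a biotin control. Provided wild-type BioH grows uninduced, have them score that plate and count arabinose-dependent mutants among their catalytic candidates.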